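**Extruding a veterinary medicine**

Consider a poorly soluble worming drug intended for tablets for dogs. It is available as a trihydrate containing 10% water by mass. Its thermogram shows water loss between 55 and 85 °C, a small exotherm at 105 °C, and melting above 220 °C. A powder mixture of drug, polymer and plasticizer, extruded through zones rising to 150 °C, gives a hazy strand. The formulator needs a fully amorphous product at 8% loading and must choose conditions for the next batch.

The exotherm suggests that water loss leaves a disordered solid, which then recrystallizes. That intermediate dissolves in polymer more readily than a crystal does, but in a gradually heated powder mixture it can come and go before the polymer flows. The remedy is to have a cooled melt waiting when the drug dehydrates.

First, confirm both thermal events on the lot to be used, since preparation history can change them. A hydrate that passes straight to a crystalline anhydrate offers no such advantage.

Next, supply only polymer and plasticizer to the main throat and melt them across two kneading blocks. Hold the drug port, remaining barrel and die within the dehydration range, here near 75 °C. Probe the melt, which may be 5–10 °C hotter. Use rheology and torque to find a plasticizer level giving roughly 1,000–10,000 Pa·s. The little water released cannot be relied on to soften it.

Keep the drug fully hydrated, because anhydrous particles act as seeds, and deliver it from a second feeder:

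Hydrate rate = dry throughput × drug fraction / (1 − water fraction).

At 6 g/min, this is 6 × 0.08 / 0.90 = 0.53 g/min, alongside 5.52 g/min of carrier.

Put a 90° kneading block directly after the port, followed by long-pitch conveying elements. This placement is essential, since even a small amount of unmixed drug can recrystallize. On an 18 mm machine, begin at 200 rpm and allow about a minute from port to die.

Finally, process anhydrous drug identically and compare the strands by polarized light microscopy, which detects crystals that diffraction and calorimetry overlook. If any persist, mix sooner or harder, or reduce the loading, before raising the temperature.

Experience with this approach is limited to carbamazepine in one carrier, so that control matters for a new drug. Residual water, dissolution and storage stability also need testing.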